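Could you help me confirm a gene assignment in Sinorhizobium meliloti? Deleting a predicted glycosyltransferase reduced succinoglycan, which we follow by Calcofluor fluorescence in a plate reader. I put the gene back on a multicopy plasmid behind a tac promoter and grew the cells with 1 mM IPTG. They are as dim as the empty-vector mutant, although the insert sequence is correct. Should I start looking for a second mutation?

First repeat the assay without IPTG, and score those wells as a real test of rescue. A multicopy tac construct can leak enough enzyme to restore production, while full induction may supply so much that the cells look like the mutant again.

Run mutant and wild type, each with empty vector or your construct, with and without IPTG. Compare fluorescence per cell density at matching growth phases. Reproducible uninduced rescue counts as complementation. If the induced construct dims or slows the wild type relative to its vector control, your 1 mM result cannot rule out the gene.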